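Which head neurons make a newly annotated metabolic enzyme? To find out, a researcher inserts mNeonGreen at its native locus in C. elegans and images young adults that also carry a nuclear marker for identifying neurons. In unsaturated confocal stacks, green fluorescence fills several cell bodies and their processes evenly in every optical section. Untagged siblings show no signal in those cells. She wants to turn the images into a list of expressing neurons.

Each pixel records background plus light proportional to the local amount of fluorescent tag. The total over a cell therefore shows whether the fusion is present, while bright peaks within it show where the fusion has gathered.

Peaks are the ambiguous part. Even without a partner, mNeonGreen can gather into largely immobile foci in worm neuronal cell bodies, conspicuously at high expression and weakly at single copy. Because a lower dose or a different terminus can retain them, assigning peaks to a compartment requires a tag-only control and a version made with monomeric EYFP, which spreads evenly.

These cells are evenly filled, and the images are unsaturated, so there are no peaks to explain. The ordinary calculation applies. Outline each identified neuron, measure its mean intensity, and subtract the mean for the same neuron in untagged siblings imaged with identical settings. List the neurons whose signal consistently exceeds the variation among those siblings. Even fluorescence cannot exclude misfolded, nonfluorescent material, but the list of visibly expressing cells does not depend on that.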